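An addition reveals little when the preparation has its own source.

A cell-free translation mixture designed to depend on a newly made kinase can work without it, because the other purified components carry that activity as an impurity. Dependence emerges once those are cleaned or omitted.

Likewise, a chemical that releases nitric oxide shifts the voltage of isolated snail neurons but hardly affects them within ganglia, whose own nitric oxide probably saturates the response. Inhibiting its production restores the effect. Both baselines already include the treatment.

**Exercise**

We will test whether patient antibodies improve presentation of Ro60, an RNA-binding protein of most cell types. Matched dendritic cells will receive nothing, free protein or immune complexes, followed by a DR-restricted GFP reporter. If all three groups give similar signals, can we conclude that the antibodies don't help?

**Solution**

The presenters make Ro60, as the ganglion makes its messenger, so the group given nothing may be as misleading as the mixture without kinase. If their own copy already drives the reporter near its ceiling, improved delivery would be invisible, and both the antibodies and the TCR could be wrongly dismissed.

Before concluding, apply HLA blockade and its isotype, at 10 µg/mL each, to unloaded and loaded cells. A high, blockable unloaded signal suggests endogenous presentation, without identifying the peptide. Unlike the snail inhibitor, blockade silences both sources, so it cannot restore the response. Repeat the comparison of free protein and complexes on same-donor monocytes or blood mononuclear cells, whose baselines may be lower.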